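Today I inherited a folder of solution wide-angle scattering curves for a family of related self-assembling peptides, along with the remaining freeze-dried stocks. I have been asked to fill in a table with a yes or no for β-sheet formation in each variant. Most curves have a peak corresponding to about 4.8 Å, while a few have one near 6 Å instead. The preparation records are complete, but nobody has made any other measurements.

The usual shortcut is to mark yes wherever the 4.8 Å peak appears and no elsewhere, but that could put real β-sheet fibrils in the wrong column. A reflection comes from the entire lattice. Strands arranged obliquely might keep their normal separation and give no peak there.

So what is at 6 Å? It could be one sheet stacked on another. I expect 8–12 Å for that, but the range is not a lower limit. Nor can I simply mark yes, since the assignment is an analogy from a handful of peptide families and would need aligned-sample diffraction to test.

I need independent evidence. I will remove trifluoroacetate and run amide I infrared in D₂O, keeping concentration, acidity, counterion and age the same as for scattering, and remeasuring the curves if necessary. A strong, narrow band near 1620 cm⁻¹, with fibrils in cryo-electron microscopy and small-angle scattering, earns "yes, differently packed." Without the band, I will consider other conformations. Meanwhile, those rows will read "different packing, possibly sheet stacking, β-sheets not excluded."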